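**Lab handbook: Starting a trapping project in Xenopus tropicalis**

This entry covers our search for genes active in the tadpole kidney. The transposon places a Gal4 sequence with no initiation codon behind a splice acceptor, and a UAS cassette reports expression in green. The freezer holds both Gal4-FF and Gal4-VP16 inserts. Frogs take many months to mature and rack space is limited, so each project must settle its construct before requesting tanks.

1. Clone Gal4-VP16 by default. This design makes only fusion proteins, and the milder Gal4-FF can leave a small screen without any lines.
2. Do not switch merely to avoid toxicity. Overexpressed Gal4-VP16 is harmful, but harm has not been evident with trap fusions.
3. Inject any weaker candidate alongside Gal4-VP16 and photograph matched stages at one exposure. The guidance rests on a single zebrafish backbone, so check brightness and health in frogs.
4. Reject a clearly dimmer construct before rearing animals, because extra founders may not compensate.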